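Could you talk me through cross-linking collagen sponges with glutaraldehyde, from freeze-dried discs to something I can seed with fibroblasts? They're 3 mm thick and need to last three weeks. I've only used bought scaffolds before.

For three weeks, I'd use 0.25% glutaraldehyde. Wet the discs in ethanol and step down into PBS, removing trapped air under gentle vacuum. In a fume hood, rock each in 5 mL of glutaraldehyde in PBS for four hours at room temperature.

Rinse three times, quench overnight in 0.1 M glycine at pH 7.4, then disinfect in 70% ethanol for an hour. Wash in six changes of sterile PBS over two days, since residual aldehyde kills cells, and soak overnight in complete medium.

Blot, seed about 200,000 cells per 8 mm disc in 50 microliters, and incubate for two hours before adding medium.

Pilot a few first. If they shrink badly, cross-link overnight. If cells die despite longer washing, or autofluorescence spoils imaging, switch to EDC/NHS.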